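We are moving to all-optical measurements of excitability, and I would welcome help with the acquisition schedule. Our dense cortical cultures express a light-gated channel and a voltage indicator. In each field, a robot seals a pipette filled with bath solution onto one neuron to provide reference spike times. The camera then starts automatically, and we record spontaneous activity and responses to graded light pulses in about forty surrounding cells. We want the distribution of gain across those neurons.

Triggering acquisition on a good seal is standard, but it assumes that cells the pipette never touches are undisturbed. Outflow and contact mechanically stimulate the reference neuron, sending a calcium wave up to several hundred micrometers across the culture. Neurons that take part remain unusually responsive for minutes, whether you read them with an electrode or a camera. They could appear as a false high-gain subgroup. Your pipette solution offers no protection.

Program a ten-minute delay between sealing and acquisition, with five as the absolute minimum. Have every robot retry reset that delay, and keep it identical across fields. Use the gentlest pressure that keeps the tip clear. Once the timer expires, collect spontaneous activity, including the electrode's spike log, and then deliver the light pulses.

Recovery has been characterized only coarsely, in cultures at room temperature. In a few fields, measure gain before the pipette descends and again about 2, 5 and 10 minutes after sealing. Examine cells that slowly depolarized during the approach separately, and confirm that they regain their own starting values.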